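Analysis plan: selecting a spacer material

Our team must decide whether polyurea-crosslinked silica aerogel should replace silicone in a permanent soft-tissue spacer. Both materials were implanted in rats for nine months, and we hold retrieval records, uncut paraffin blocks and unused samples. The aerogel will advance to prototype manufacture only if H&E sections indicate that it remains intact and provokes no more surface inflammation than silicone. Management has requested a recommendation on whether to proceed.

Specify egg albumin-coated glass slides before any block is cut, using them for both groups. The aerogel comes through paraffin sectioning, but often washes off Superfrost, poly-L-lysine and silane surfaces as staining starts, whereas albumin can hold it until the coverslip is on. Such loss could distort the decision either way. A vacant site could condemn a durable material as resorbed, and removal of adherent cells could make an irritating one look acceptable.

Albumin has only modest supporting evidence, so qualify it with an implanted and an unused aerogel sample, cutting spares of each. Confirm that material is present before dewaxing, which checks cutting and transfer, and after coverslipping, which checks adhesion. Give the pathologist the unused sample's slide and name the coating.

Judge durability from retained aerogel alongside the retrieval records, and compare inflammation only at undisrupted interfaces. Recut vacant aerogel sites onto albumin. If they cannot be recovered, grade the outlying tissue and list implant integrity and the disrupted interface as not assessable. Defer the recommendation if too few assessable specimens remain.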